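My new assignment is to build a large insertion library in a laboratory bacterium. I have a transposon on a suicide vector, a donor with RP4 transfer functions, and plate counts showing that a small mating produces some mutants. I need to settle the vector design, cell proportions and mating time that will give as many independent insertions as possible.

My instinct is to flood the recipients with donors, but that can kill them. Natural RP4 makes an entry-exclusion protein in its new host, which limits further mating. My vector lacks that gene, leaving recipients open to death by repeated engagement, known as lethal zygosis.

The main job is therefore to add trbK to the DNA that gets transferred. With a promoter and ribosome-binding site active in the recipient, it takes only a few hundred bases. A copy left behind in the donor won't help.

Next I must pick its location. Inside the transposon is the established choice, although it stays there and may alter fitness or later RP4 matings. If I need neutral insertions, I'll compare that with a backbone copy, whose protection should be transient and remains unproven.

The DNA also has to survive arrival. I'll remove or methylate restriction sites and avoid the recipient's CRISPR targets, because a cell that destroys the vector makes no TrbK and still faces the donors.

Then I'll set up triplicate matings with and without trbK at 1:1, 10:1 and my intended ratio, keeping recipient input and time identical. I can't assume protection in every host or beyond 10:1.

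After counterselecting donors, I'll count total and edited recipients. Survival equals viable recipients after mating divided by viable recipients in a donor-free control. If it drops with donor excess and recovers with trbK, that points to lethal zygosis. I'll rank conditions by edited cells per mating, since the edited fraction can look excellent when most cells are dead. Continuing losses would mean lowering the ratio or shortening the mating. If survival is already good, I expect little benefit.

Finally, with survival secure, I'll tune transposase expression, because protection alone may merely stop yield from falling. Counting unique insertions will tell me whether the library has really improved.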